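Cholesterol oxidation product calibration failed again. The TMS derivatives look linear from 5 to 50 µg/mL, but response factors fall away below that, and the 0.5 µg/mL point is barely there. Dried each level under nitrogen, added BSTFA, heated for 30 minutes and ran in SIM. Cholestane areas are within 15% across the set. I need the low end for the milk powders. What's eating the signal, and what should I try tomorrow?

I suspect active sites in the inlet or column head are removing a roughly fixed amount, which hurts the lowest levels most. Cholestane is inert and needs no derivatisation, so its steady area rules out neither this nor poor silylation.

Tomorrow, derivatise a fresh 50 µg/mL standard and dilute it to 0.5 in dry hexane containing 10% BSTFA. Run it beside a 0.5 prepared your usual way, with matching final cholestane concentrations.

1. If both are weak, suspect the GC. Fit a fresh deactivated liner, trim 20–30 cm from the column, check for leaks and prime with a few matrix injections, followed by a blank.
2. If only the usual preparation is weak, moisture or incomplete silylation is likeliest. Use 50 µL each of dry pyridine and fresh BSTFA with 1% TMCS at 60 °C for an hour, tightly capped, and inject that day. Look for partly silylated products in full scan, especially from the triol.
3. If better silylation doesn't rescue it, suspect losses on the glass during drying. Use silanised vials and stop just at dryness.

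For the milk powders, add 19-hydroxycholesterol or deuterated oxysterols before extraction to track these losses. If the low end still fails, concentrate the cleaned extracts into your working range or use cool on-column injection.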